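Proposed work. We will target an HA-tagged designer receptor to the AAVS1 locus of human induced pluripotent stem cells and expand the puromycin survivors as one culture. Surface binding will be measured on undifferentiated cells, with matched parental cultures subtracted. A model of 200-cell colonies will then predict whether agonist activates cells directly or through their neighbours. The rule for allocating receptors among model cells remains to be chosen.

Review. Most readers will ask about endogenous binding sites, but the parental subtraction deals with those.

My concern is that a total must be divided among members whose shares nobody has observed. Common ancestry and a common selection make equal shares seem natural, although neither measures the quantity being divided. Equal division then credits non-contributors with what belongs to the rest.

In these colonies, a cell without receptor could be activated only through its neighbours. Giving it the average would make its response look direct, and the model would understate communication between cells.

The applicants should not infer clone-like expression from a defined locus and drug resistance. With some receptors, Flp-In pools contain cells with no detectable protein alongside very bright ones. The evidence is qualitative and the reason unknown, so for AAVS1 it is grounds for checking.

I recommend leaving the distribution open, and testing a narrow population against mixtures of equal mean with one quarter or one half negative and expresser coefficients of variation of 0.35 to 1.5. To choose among them, stain chilled live colonies for surface HA, take the detection limit from parental colonies, and identify cells by their nuclei so that negatives are counted. Allocate receptors by resampling those background-corrected intensities, scaled to the binding mean.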